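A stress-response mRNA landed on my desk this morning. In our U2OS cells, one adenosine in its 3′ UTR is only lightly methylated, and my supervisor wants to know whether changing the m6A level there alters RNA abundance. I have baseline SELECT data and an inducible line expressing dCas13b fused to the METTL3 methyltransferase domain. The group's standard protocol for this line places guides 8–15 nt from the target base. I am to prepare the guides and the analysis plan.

Before ordering, I should think about that gap. I remember that adjacent guides can fail when dLwaCas13a is tied by a short linker to the ALKBH5 catalytic domain. With that eraser, the spacer should cover the methylated base, despite the enzyme's liking for single-stranded RNA. But the rule belongs to that construct. Mine is dCas13b carrying a methyltransferase, and it has its own established spacing. There is no reason to move my guides over the adenosine, so I will follow the protocol.

1. I will choose two or three unique binding windows with gaps of 8–15 nt, on the side and at the length the protocol specifies. Their reverse complements will be my spacers.

2. I will include a non-targeting guide to reveal methylation caused by editor expression alone. Pairing each targeting guide with an inactive METTL3 fusion will reveal effects of binding alone.

3. I will induce for our usual period and harvest induced and uninduced cultures together, with independent biological replicates.

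4. I will run SELECT at the target and at an unmethylated position on the same transcript. That reference keeps a change in RNA amount from looking like a change in methylation.

5. For each sample, I will calculate ΔCt as target Ct minus reference Ct. Subtracting the uninduced ΔCt from the induced ΔCt gives ΔΔCt, and relative product is 2^(−ΔΔCt). Because m6A hinders elongation and ligation, successful writing should bring this value below 1.

6. I will keep the guide that lowers product most and check nearby candidate adenosines individually, in case they gained methylation too.

7. I will then measure abundance by RT-qPCR against stable reference genes. I will attribute a change to methylation only to the extent that it exceeds the change with the inactive fusion.

The flanking guides can go on today's order.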